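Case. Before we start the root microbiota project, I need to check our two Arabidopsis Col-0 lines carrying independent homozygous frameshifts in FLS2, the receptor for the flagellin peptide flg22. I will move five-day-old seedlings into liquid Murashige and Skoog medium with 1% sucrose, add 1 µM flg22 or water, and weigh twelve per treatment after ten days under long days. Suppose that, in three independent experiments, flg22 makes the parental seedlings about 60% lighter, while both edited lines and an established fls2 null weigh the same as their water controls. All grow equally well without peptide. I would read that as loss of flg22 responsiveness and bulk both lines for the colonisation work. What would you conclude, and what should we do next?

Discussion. My edited lines keep their weight in flg22 while the parent loses about 60%, and I need to see whether anything besides loss of the response could produce that contrast.

Inactive peptide or a medium that masks inhibition would make every genotype look insensitive. The parent responds strongly under the same conditions in three independent experiments, so neither survives. If the edited seedlings were already stunted, they might have little growth left to lose, but all the lines grow equally well in water. The peptide also brings a little nitrogen and perhaps some synthesis residue. At 1 µM the nitrogen is trivial beside that in the medium, and the unaffected established null argues against nonspecific toxicity.

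Editing can bring unintended mutations along with the intended one. For those to explain my result, though, two independent lines would each need another lesion abolishing the very response that their FLS2 frameshifts are expected to abolish. That is far less plausible than the direct explanation, especially when both match the known null.

Could a frameshift leave some working receptor? In principle it could, but I know that 1 µM is a high dose for this assay, and ten days gives weak signalling time to accumulate into a weight difference. I see none. Weighing cannot prove that no protein is made, but my conclusion does not require that.

Finally, seedling weight is largely shoot, whereas my project concerns roots. The mutations are inherited and homozygous, however, the roots are bathed in peptide, and FLS2 is also the known flg22 receptor in roots. I have no credible reason to think they have kept a response that the rest of the plant has lost. Whether this changes colonisation is the question for the project itself.

None of these alternatives holds up, and I am confident that both lines have lost flg22 responsiveness. I will bulk both and go on to the colonisation work.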